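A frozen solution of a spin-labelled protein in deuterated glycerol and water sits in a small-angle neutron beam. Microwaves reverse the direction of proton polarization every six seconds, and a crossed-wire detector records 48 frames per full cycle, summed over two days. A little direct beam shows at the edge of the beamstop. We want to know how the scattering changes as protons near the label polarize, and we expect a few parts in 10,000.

Start with what a pixel records. For frame k of M, write θ = 2πk/M. To first order,

I(k) = B + s(k) + Bε cos(θ − φ) + w(k).

Here B is the static intensity and s is the signal. The third term is a possible detector modulation locked to the framing, with ε perhaps 7 × 10⁻⁴ and φ stepping between rows. That size comes from one detector, so measure yours.

Under even illumination, radial averaging mixes the phases and largely cancels this term. Leaked beam, however, occupies few pixels, so its modulation survives and spreads along their wires. This gives w, which grows toward low Q and can rival s.

Now average radially and subtract the cycle mean:

Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ = s(Q,k) − ⟨s(Q)⟩ + A(Q,k).

B has gone, but the detector remainder A has not. It repeats every cycle, so longer counting cannot remove it. Dividing by a beam spot would only impose that spot's modulation on every Q. Real transmission changes are about 0.1ΔP for 3 mm of 94% deuterated material, or 10⁻⁵ if NMR gives a bulk polarization change ΔP of 10⁻⁴.

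We therefore need A by itself. Minimize the leakage, then measure matched solvent with identical microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics. On a common scale,

Z(sample) − Z(blank) = s − ⟨s⟩,

provided the detector behaves identically in both runs.

To reduce noise, compute C = (2/M)ΣZ cos θ and S = (2/M)ΣZ sin θ for each run, and subtract both, since s and A can differ in phase. Add harmonics only if the residuals demand them.

The derivation also supplies checks. Row steps in atan2(S,C) reveal φ, and disagreement between strips crossing and avoiding the spots reveals w. Finally, fit the sample alone with the signal, NMR-constrained incoherent scattering and a background smooth in Q and time. Report the difference between routes as systematic uncertainty.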